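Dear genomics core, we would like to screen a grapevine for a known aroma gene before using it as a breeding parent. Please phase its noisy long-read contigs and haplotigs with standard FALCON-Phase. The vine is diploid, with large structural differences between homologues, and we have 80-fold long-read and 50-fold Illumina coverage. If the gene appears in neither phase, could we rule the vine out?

Thin coverage is unlikely to be a problem at those depths. However, you would be inferring absence after a cleanup, and cleanups can remove the very thing being sought. Cartridge filters meant to clear large plankton from seawater also take out many tiny cells, probably by trapping them among their fibres.

Here the filter is alignment. FALCON-Phase keeps only each haplotig's aligned span, and can silently discard tens of megabases. A gene on an unaligned end would vanish, and you would reject a useful parent.

We will therefore edit placement so that every placed haplotig runs from zero to its full length. Merqury, run with your Illumina reads before and after phasing, should show hardly any rise in missing heterozygous k-mers. We will then compare the unzip-style haplotigs with the phased primaries, and check the reads before calling the gene absent.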